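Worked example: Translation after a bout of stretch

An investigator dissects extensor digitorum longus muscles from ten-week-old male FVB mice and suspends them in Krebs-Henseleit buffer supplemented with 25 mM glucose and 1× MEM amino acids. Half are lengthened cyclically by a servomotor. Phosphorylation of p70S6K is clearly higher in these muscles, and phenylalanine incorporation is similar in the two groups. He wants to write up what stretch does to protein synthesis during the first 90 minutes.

An experienced muscle physiologist would stop at the words "Krebs-Henseleit." Even with these supplements, the buffer can leave mTOR responsive to stretch while masking the increase in translation. It is tempting to treat the blot as a positive control and accept the flat incorporation, but the blot proves only that the signal arrived.

The remedy is to repeat the experiment in high-glucose DMEM, where both measures can rise. Its glucose is also 25 mM, but it provides vitamins and a richer supply of amino acids. Which difference matters is unresolved, so the whole medium should be replaced. Because this knowledge derives from a single laboratory, and buffer may allow a slight response, he should first demonstrate increased incorporation on a small scale and size the full experiment from that effect and its variability.

The procedure has three stages. First, muscles rest for 30 minutes at optimal length (roughly 13.5 mN passive tension) in 37 °C DMEM gassed with 95% O₂/5% CO₂. They then receive intermittent 15% stretch, or remain at that length, for 90 minutes. Medium is changed at 30-minute intervals. The last change carries ³H-phenylalanine at 10 µCi/mL and an extra 2.3 mM phenylalanine, making 2.7 mM, and a portion is saved.

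Second, each muscle is rinsed three times with ice-cold PBS and homogenized in 10% trichloroacetic acid. The pellet is washed no fewer than five times and dissolved in 0.15 M NaOH (55 °C, one hour). The rate is A/(B × t), with A in cpm per mg protein, B in medium cpm per nmol phenylalanine, and t in hours.

Third, signaling is reassessed in DMEM using p70S6K Thr389 and 4E-BP1 Ser64. With 150 nM rapamycin in both groups, neither site should respond to stretch. Total 4E-BP1 is reported alongside, because losing it can mimic greater phosphorylation in a ratio.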